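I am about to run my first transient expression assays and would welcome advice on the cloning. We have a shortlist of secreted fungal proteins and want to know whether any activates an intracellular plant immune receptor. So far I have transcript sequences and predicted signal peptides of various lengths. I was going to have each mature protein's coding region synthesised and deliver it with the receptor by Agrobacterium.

Obtain each complete spliced coding sequence, and express both the whole protein and the predicted mature form, since either can fail alone. Some effectors need the signal peptide removed, while others lose recognition when a prediction takes off a few residues too many.

Where two predictors disagree, or the peptide exceeds roughly 30 residues, add deletions every five or six residues from about 20, plus the alternative site. Give each a start codon and use one vector throughout. Reproducible, receptor-dependent necrosis from any version counts. Never drop a candidate on one construct.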